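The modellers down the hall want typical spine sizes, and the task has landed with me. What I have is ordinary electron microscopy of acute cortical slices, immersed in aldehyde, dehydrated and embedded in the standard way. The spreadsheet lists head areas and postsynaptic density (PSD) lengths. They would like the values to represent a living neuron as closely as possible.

What has processing done to these numbers? A watery head can shrink considerably while its protein-rich PSD stays the same. Measuring how far the whole slice contracted will therefore not help much, since that factor could be wrong for both. I need two calibrations.

My placeholders will be 1.22 for head diameter, 1.49 for head area, 1.81 for head volume and 1 for PSDs. None of these covers necks. They suit young mouse slices, the evidence is slim, and other groups' experience is mixed, so I should test them here.

That means sharing tissue from the same animals between our usual processing and high-pressure freezing within minutes, followed by freeze-substitution. Keeping layer, resin and cutting direction alike, I will trace around 300 random profiles from each. I will vary a multiplier on the fixed head areas until χ² against the frozen histogram is smallest, and its square root will be my diameter factor. PSD lengths get their own comparison.

If the tails still disagree, one number will not do. I will also compare animals and have the modellers try both geometries.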